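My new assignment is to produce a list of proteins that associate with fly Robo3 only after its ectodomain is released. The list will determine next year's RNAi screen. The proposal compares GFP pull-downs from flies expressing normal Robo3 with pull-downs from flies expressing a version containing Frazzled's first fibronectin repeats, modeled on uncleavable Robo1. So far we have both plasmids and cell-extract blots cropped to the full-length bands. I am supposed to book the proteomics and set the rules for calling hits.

Every hit would depend on the two baits differing in shedding and little else, and I have reason to doubt both conditions. In cultured cells, the Frazzled replacement does not protect Robo3 from cleavage. It does abolish detectable binding to RPTP69d and the surface increase that this partner provides. Proteins missing from the chimera's pull-down could reflect a lost contact or a different location. I might even label RPTP69d itself as shedding-dependent.

That knowledge comes from a single design and does not establish what happens in flies. I will retrieve our uncropped blots to look for the fragment, and postpone the booking while I develop a suitable bait.

First, I will label Robo3 differently at its two ends and examine extracts and medium. I will bracket the cut using deglycosylated fragments and truncated standards, and probe the role of Robo1's protease with inhibitors and RNAi.

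Second, I will alter that interval with several small deletions or substitutions of unchanged length. The native repeats stay wherever possible. I will be wary near the membrane, where RPTP69d appears to make contact.

Third, at comparable expression, I will score cleavage as GFP fragment / (GFP fragment + intact receptor). Both that score and the released ectodomain must be clearly below wild type.

Fourth, I will require co-immunoprecipitation of Slit and RPTP69d, with the Frazzled version serving as the RPTP69d-negative control. This matters especially when the final readout is itself binding.

Fifth, I will confirm that adding RPTP69d lifts the ratio of surface-biotinylated to input receptor as much as it normally does.

Finally, I will make flies from a passing candidate and verify resistance in nervous tissue. Only then will I rank proteins by enrichment with wild type over mutant, normalized to recovered bait. If no candidate passes, the list can describe differences between constructs, but it cannot justify a screen premised on shedding.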